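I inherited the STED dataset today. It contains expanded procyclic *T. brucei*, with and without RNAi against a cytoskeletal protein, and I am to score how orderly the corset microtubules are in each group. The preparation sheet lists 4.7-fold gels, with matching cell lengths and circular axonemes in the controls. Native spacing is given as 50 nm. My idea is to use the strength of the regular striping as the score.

Which period should I score? The sheet suggests 235 nm, but none of its checks measured the corset. Normal corsets show about 300 nm, an apparent sixfold expansion, while those other features stay near 4.7. STED sharpens the stripes without changing their separation. A tight band at 235 nm could therefore make perfectly orderly controls look disordered.

So I need to locate the signal first. I'll take about ten flat patches near the coverslip per group, average the slices through the array, and inspect their Fourier spectra across the stripe direction. Searching 2.1–5.3 cycles/µm covers roughly 190–470 nm. For each dominant band, I'll reconstruct one image from it and one without it. The stripes should follow the band.

Only then will I fix the scoring window around the measured mean, wide enough for both groups. I anticipate roughly 240–380 nm, though that guidance is thinly supported and the knockdown might alter spacing. My report will give the gel factor and, for controls, the apparent local factor of period divided by 50 nm.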